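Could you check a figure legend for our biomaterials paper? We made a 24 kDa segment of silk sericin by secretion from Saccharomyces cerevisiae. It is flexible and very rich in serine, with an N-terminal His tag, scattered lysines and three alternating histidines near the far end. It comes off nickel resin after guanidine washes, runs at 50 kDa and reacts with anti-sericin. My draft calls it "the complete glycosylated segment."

Leave out "complete" for now. Cleavage after a lysine could remove the tag, while O-linked mannose makes the shortened chain run far above 24 kDa. Such fragments can survive nickel purification in guanidine, and your three histidines are a plausible, though untested, means of binding.

Determine where the 50 kDa species begins by Edman degradation. Probe it with anti-His alongside anti-sericin, and check the other end using a C-terminally tagged version. Unless both ends are present, write "an anti-sericin-reactive species of apparent mass 50 kDa, possibly truncated."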